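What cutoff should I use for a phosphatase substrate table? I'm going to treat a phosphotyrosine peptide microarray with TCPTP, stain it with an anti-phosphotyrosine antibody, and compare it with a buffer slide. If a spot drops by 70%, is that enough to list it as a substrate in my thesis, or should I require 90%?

No cutoff makes it a substrate, because you are measuring antibody binding, which can fall without dephosphorylation. Limited evidence from another phosphatase suggests that even inactive protein may give hits.

Using 70% is fine for picking candidates. Apply it equally to duplicate slides of buffer, TCPTP and a catalytic mutant at matching concentration, including buffer against buffer. Then incubate soluble versions of the hits specific to active enzyme with TCPTP, beside a known substrate and a random non-hit. Put a peptide in your substrate table once HPLC shows its dephosphorylated form accumulating.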